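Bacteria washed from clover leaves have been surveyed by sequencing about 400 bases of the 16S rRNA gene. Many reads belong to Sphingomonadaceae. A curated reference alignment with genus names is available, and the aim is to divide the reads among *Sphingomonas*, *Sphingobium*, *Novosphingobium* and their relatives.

Close genera inherit nearly the same gene, so a fragment contains few distinguishing bases. Insertions and deletions make it uncertain which bases belong in the same column. A misplaced gap can therefore contribute as much signal as ancestry does.

If that gap lies in the references, it can distort their tree and any labels drawn from it. Adding reads to the fixed alignment inherits the mistake, and bootstrapping merely resamples the same columns. It follows that the columns must be rebuilt: remove all gaps and align references and reads together with MAFFT.

A misplaced reference can join its true relatives only if they are present. The input must therefore include near-full-length sequences from cultured members of every neighbouring genus.

Finally, ancestry does not depend on how much was sequenced. Build likelihood and Bayesian trees before and after trimming everything to the amplicon, and compare them with trees from the supplied alignment. Name genera where realigned groups keep their support across lengths, and otherwise give the family and database label.

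The evidence for this problem comes from freshwater Comamonadaceae. The comparison checks whether these leaf references are affected too.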